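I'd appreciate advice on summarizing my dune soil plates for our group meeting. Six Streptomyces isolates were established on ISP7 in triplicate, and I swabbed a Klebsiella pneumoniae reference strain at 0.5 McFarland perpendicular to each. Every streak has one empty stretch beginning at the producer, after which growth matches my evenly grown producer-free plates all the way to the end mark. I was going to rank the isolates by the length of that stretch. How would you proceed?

The gap beside a producer captures the visible inhibition as long as growth beyond it is normal. It falls short when the indicator grows nearby but thins or vanishes farther out, which can happen with Klebsiella and Streptomyces on ISP7. You describe a single clearing that starts at the producer, followed by growth matching the control to the end. There is no distant inhibition for your measurement to miss, so go ahead with your ranking.

1. Photograph the plates with a ruler in view and their labels visible. Include a control so that your audience can see what normal growth looks like.
2. Measure along the middle of each streak, from the edge of the Streptomyces growth to the point where Klebsiella begins. Starting at the edge keeps the width of the producer band out of the measurement.
3. Record the distance to the nearest millimeter, using the same lighting and the same boundary rule throughout. If a plate carries several streaks of this indicator, average them to give one value for that plate.
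4. For each isolate, add the three plate values and divide by three. Plot the individual values alongside this mean.
5. Order the isolates by mean gap. Treat neighbors in the ranking as roughly tied when their difference is small compared with the spread among their plates.
6. State the medium, indicator strain, inoculum density, producer age and incubation conditions on the slide, because the ranking applies to those conditions.

Present the result as a ranking of inhibition distance. Zone length depends on how much compound is made and how readily it diffuses, as well as on the indicator's susceptibility, so the longest gap need not identify the most potent compound. The plates you already have are sufficient for this summary.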